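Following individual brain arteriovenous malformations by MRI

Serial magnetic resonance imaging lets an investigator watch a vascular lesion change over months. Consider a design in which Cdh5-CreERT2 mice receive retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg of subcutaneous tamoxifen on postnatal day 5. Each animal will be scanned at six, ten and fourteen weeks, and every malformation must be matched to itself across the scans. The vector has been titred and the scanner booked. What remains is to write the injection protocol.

Work backwards from the number of lesions you can follow. For about two per brain, start near 3×10⁷ genome copies (GC) per pup, using the guide that mean lesion count ≈ dose/(1.6×10⁷ GC).

It is tempting to take an ordinary gene-delivery dose and reduce it. Such doses, however, aim to reach as many cells as possible, whereas a few malformations require only rare initiating events. Even 1×10⁹ GC is about thirtyfold too much. Expect it to crowd the brain with some sixty lesions and to kill some animals before their scans are complete.

The guide rests on little evidence, and titres vary between facilities. Pilot each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking counts, spacing and survival to the last scan. Recalibrate if the injection age, capsid, promoter or mouse background changes.

Image the whole brain, since lesions arise unpredictably. Some are only 300–500 µm across, so check the scans against latex-infused, cleared brains in a subset. Enrol spare pups, because about one brain in seven should have no lesion.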